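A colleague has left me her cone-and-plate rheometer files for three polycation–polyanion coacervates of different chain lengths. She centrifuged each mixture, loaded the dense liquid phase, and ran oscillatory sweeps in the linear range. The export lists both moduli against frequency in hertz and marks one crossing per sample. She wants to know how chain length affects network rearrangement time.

Measuring in bulk doesn't make those marked crossings safe. If fast chain motion contributes upward of roughly a quarter of the slow mode's viscosity, inverting them gives something nearer the fast time. I could undershoot severalfold, perhaps over tenfold, and misorder her samples.

I'll convert with ω = 2πf, then fit both columns using one nonnegative parameter set for two Maxwell modes: G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²]. The ηᵢ are viscosities, and the larger time τᵢ is what I'll plot against chain length.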